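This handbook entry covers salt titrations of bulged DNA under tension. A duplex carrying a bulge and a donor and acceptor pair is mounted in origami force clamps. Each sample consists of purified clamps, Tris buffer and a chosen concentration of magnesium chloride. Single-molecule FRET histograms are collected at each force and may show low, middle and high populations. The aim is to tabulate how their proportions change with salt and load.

These populations arise as the bulged DNA changes shape and alters the distance between the dyes. When protein is also present, origami samples can show an extra middle population, which is given a fixed area if controls identify it as background. That effect needs both protein and carrier. These samples contain no protein, so ordinary fitting applies.

1. Use identical burst selection and appropriate FRET corrections throughout, so that processing does not create differences between samples.

2. Fit the fewest Gaussians that leave patternless residuals, because unnecessary components make the areas unstable.

3. Let every area vary, including the middle one, because changes in area are what the titration measures.

4. Divide each area by the total fitted area to obtain its proportion. Lying at middle FRET is no reason for exclusion.

5. Plot the proportions against salt and force, using independent preparations to estimate the uncertainty.

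6. Make the routine checks on dye behaviour and exchange within bursts before assigning structures, since a peak need not represent one shape.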